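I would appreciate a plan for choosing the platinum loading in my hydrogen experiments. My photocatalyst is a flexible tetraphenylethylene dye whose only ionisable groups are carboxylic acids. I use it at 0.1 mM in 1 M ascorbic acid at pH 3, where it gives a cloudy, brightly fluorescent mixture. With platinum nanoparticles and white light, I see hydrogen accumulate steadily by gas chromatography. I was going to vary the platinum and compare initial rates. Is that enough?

Yes, go ahead with that comparison. Concentrated ascorbate causes trouble when a flexible dye is cationic, because it can replace the counterion and dissolve the active aggregates. Your dye has only carboxylic acid groups. At pH 3 they are largely protonated, so the acidic medium itself drives assembly, as the cloudiness and bright emission suggest. There are no cationic headgroups for iodide to pair with, and you have no reason to add it.

Prepare one batch of suspension and stir it while dividing it among identical vials. Try, for example, 0, 2, 4, 8, 16 and 32 µM platinum in triplicate, keeping the final volume, pH and dye concentration equal. Purge with nitrogen and hold temperature, stirring and irradiance constant. Include a dark vial and one without dye.

Sample each headspace at several early times, convert peak areas to moles with a gas calibration and fit the linear region. Plot those rates against platinum concentration, then choose the lowest loading whose rate matches the best within your replicate scatter.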